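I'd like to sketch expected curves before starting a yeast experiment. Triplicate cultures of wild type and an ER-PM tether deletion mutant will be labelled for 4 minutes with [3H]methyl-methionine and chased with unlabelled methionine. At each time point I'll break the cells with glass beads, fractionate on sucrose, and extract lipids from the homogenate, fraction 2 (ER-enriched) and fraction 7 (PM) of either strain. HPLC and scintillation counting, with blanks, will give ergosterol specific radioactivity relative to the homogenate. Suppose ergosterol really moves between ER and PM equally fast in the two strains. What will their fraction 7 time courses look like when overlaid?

Let's follow the label first. Methyl groups enter sterol in the ER, so after the pulse we expect fraction 2 to be hotter than the homogenate and fraction 7 colder. As the pools exchange, both approach a relative specific radioactivity of one.

Now, could removing the tethers change what lands in fraction 7? Wild-type PM may drag along cortical ER that the mutant's PM leaves behind. But we are dividing counts by ergosterol mass, so recovery cancels, and the PM is much richer in ergosterol than the ER. A little hot ER could lift the earliest points, but a fixed admixture mainly changes the starting height, while the excess decays with the same exchange kinetics. To reshape the curve, fraction 7 would need a substantial share of its ergosterol from other membranes, which is unlikely for a dense PM fraction. ER and PM marker blots would show any such shift.

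So we draw two essentially superimposed curves. Both start low but above zero, because some transport happens during the pulse, then rise with the same half-time, roughly ten to twenty minutes, and level off near one. Any small early offset should fade as they equilibrate.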